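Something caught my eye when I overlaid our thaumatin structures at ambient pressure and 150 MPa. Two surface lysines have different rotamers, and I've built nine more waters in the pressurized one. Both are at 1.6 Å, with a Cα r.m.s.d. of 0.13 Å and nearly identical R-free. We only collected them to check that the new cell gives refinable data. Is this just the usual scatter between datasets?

Yes, that looks like ordinary scatter. A Cα r.m.s.d. of 0.13 Å is small, surface lysines often change rotamer between datasets, and nine waters is well within model-building variation at 1.6 Å. Pressure can order extra waters, but this pair alone doesn't establish that.

Your cell gives refinable data, so go ahead with the real experiment. Two things are worth carrying forward:

- Compare the unit cell volumes you already have. Shrinkage of roughly 1 percent, at the same temperature, is reassuring evidence that the crystal was under pressure.
- Use the same starting model, free reflections, resolution cutoff and water-picking rules throughout future series, so that real trends are easier to recognize.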